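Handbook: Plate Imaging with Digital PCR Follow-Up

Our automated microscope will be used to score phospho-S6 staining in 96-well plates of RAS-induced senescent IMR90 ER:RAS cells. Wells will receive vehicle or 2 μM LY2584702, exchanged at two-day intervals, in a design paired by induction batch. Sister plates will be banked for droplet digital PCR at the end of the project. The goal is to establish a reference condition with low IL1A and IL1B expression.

1. Bring the digital PCR forward into a small trial run. Under this treatment, phospho-S6 is suppressed while most IL1A and IL1B mRNA remains. Imaging more cells sharpens the phospho-S6 estimate without making it a measure of cytokines.

2. Lay out five conditions on each plate: vehicle, LY2584702, scrambled siRNA, pooled siRNAs against S6K1 and S6K2, and 25 nM Torin1. The last two lower the transcripts further than the drug does and serve as positive controls.

3. Repeat the layout over several independent inductions with identical timing. Wells from a single induction cannot reveal variation between batches.

4. Fix the imaging plate and lyse its sister on the same day. Stain for phospho-S6 Ser240/244, and count IL1A and IL1B copies relative to stable reference transcripts, so that both readouts describe the same moment.

5. Send every condition for PCR, however bright it looks. Selecting by stain can also discard real effects, as knocking down just one S6K reduces cytokines while scarcely altering phospho-S6.

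6. Use the images to verify drug action. If treated wells stay bright, resolve the dosing before going further.

7. Use the copy counts to verify the positive controls. If these show no reduction, check transfection, reagents and the PCR, because the drug result cannot yet be interpreted.

8. Calculate the drug-minus-vehicle difference in log2 expression for each induction. With mean difference d and standard deviation s of those differences, about 8 × (s/d)² + 2 inductions gives 80% power at a two-sided 5% level. Round up generously, since small pilots give rough estimates.

9. Select the reference by transcript counts. Keep LY2584702, with the replication just calculated, if its reduction is enough for your assay. If you need a deeper reduction attributable to S6K, adopt the pooled knockdown, leaving Torin1 as a control because it inhibits mTOR more broadly.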